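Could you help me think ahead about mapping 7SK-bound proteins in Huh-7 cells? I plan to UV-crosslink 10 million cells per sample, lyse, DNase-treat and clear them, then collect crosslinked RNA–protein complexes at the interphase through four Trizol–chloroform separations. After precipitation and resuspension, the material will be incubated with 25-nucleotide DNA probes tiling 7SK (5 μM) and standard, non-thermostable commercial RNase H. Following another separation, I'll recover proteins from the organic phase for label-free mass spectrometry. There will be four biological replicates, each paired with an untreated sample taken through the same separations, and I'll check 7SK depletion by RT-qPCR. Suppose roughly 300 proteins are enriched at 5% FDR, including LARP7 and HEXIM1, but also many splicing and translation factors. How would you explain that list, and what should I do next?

Ultraviolet light crosslinks a small fraction of the proteins touching any RNA. The separations discard free protein and RNA but retain crosslinked complexes from the whole transcriptome, of which 7SK contributes very roughly a percent or less. Any subsequent RNA degradation can send protein into the organic phase, where nothing records which RNA carried it.

Digestion is therefore the vulnerable step. Near 37 °C, micromolar probes can form partial hybrids with unrelated transcripts, and RNase H needs only a short duplex. Any contaminating ribonuclease in the enzyme preparation would release still more protein. Freeing just a few percent of the bulk complexes could outweigh everything on 7SK, so modest nonspecific activity is enough. The untreated sample controls for neither route, RT-qPCR shows only that 7SK was cut, and the FDR cannot exclude reproducible off-target release.

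The list most likely combines real partners with substantial background from other RNAs. LARP7 and HEXIM1 would appear under either specific or general digestion. Some hnRNPs and splicing factors do bind 7SK, but numerous translation factors point towards mRNA and rRNA.

Next, run enzyme without probes, probes without enzyme, and scrambled probes with enzyme, checking RNA integrity and unrelated transcripts, ideally by sequencing. Degradation with enzyme alone calls for a cleaner preparation. Probe-dependent degradation calls for less probe and thermostable RNase H at around 50 °C or above. Retain proteins enriched over these controls with two independent probe sets, then confirm selected candidates by CLIP.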